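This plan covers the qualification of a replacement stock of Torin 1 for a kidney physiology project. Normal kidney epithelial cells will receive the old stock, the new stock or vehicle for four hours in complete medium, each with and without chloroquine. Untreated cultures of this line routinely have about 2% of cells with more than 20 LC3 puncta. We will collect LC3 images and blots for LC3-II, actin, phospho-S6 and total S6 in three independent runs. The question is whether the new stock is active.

Use the usual criterion, and accept the new stock if it raises LC3 above vehicle to a similar extent as the old stock while suppressing phospho-S6.

That criterion can mislead in cells with high basal autophagic flux, where a large share of untreated cells are already punctate. There, an active mTOR inhibitor can accelerate clearance enough to lower both puncta and LC3-II within hours. Our cultures start at about 2% punctate, so there is no large standing pool of autophagosomes to clear, and induction should appear as the familiar rise. The design needs no change.

We will score at least 200 cells per condition and report the percentage with more than 20 puncta. LC3-II will be normalized to actin, and phospho-S6 to total S6, with phosphorylation judged in the wells without chloroquine. The old stock's treated-to-vehicle ratios across the three runs will define the acceptable range. A run counts only if the old stock works and chloroquine alone causes accumulation. A pass will be reported as evidence of activity at this dose, without a claim about potency.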